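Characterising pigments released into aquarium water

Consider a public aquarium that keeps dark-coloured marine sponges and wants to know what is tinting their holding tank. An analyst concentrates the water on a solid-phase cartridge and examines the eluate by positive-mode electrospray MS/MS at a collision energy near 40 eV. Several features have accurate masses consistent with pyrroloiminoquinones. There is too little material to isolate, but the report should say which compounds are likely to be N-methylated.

It is tempting to read a loss of •CH₃ or CH₄ as the departure of an existing methyl group. However, the pyrroloiminoquinone core can apparently rearrange to expel both, even in methyl-free makaluvamine I. A rule based on these losses overcalls methylation at any mass accuracy, and nobody has established how often. The useful evidence lies in the composition of the precursor and its core fragments.

Begin by determining the instrument's mass bias from known compounds. Values given here to four decimals are calculated, whereas those given to two are approximate and may be 10–40 ppm low.

Next, place each feature in a class. Unbranched makaluvamines tend to lose HCN and CH₃NO, and the similarly small damirones tend to lose CO. Fragments at m/z 249–251 point towards discorhabdins, and one at 211.04 points towards tsitsikammamines.

The decisive comparison is with the unmethylated parent of that class. Both the precursor and the fragments containing the core should be heavier by CH₂, or 14.0157 Da. Thus 188.0818 becomes 202.0975 for the protonated makaluvamine core, and 145.03 becomes 159.05 in tsitsikammamines. Allow 77.9105 Da per retained bromine, and consider O-methyl, S-methyl and side-chain carbons. Unmethylated makaluvamine D, for instance, gives m/z 201 by keeping one carbon of its side chain.

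Report "putative N-methyl" where the formula and shifts concur or an N-methyl reference spectrum matches. Where such evidence indicates no methyl, report "putatively unmethylated" despite any methyl loss. All other features remain unassigned.

This scheme has a thin basis of largely tentative identifications on one instrument at one energy, so test it locally with makaluvamines I and A. Loss intensity is usable only if several methylated and several methyl-free standards of a class separate cleanly. The markers miss putative 16,17-dehydro tsitsikammamines, and none is established for discorhabdin N-methylation. Fixing the methyl's position requires NMR or a standard with matching retention time and spectrum.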